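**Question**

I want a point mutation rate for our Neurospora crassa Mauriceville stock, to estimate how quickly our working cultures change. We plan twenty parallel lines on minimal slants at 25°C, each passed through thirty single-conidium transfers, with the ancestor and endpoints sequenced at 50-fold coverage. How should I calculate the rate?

**Best answer**

With any measurement on a single familiar stock, ask whether it lacks machinery that feeds the readout, because its defect could masquerade as a generally low rate. Mauriceville does have such a defect. It performs little repeat-induced point mutation (RIP), so it gains about 5 mutations per sexual cycle against about 135 in proficient strains, even with a proficient mate. It must be kept out of typical sexual rates.

That shortfall requires a cross, though. Conidia are asexual spores, and RIP does not operate during vegetative growth, so the ordinary calculation applies.

Call variants against the ancestor, keeping well-supported changes fixed in each endpoint. Divide each line's count by its callable sites and by thirty transfers, then average across the twenty lines. Report that as your stock's rate per site per transfer, with a confidence interval.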